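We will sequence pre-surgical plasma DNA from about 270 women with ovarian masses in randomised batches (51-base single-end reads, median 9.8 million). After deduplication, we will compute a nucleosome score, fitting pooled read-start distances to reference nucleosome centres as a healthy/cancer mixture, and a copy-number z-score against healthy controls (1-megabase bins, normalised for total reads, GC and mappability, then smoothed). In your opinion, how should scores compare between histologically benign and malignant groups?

I start from what each group releases into plasma. Most cell-free DNA comes from blood cells, and benign masses should add little that is abnormal. Invasive ovarian cancers can add DNA with both different nucleosome positioning and extensive chromosomal gains and losses, so both scores should rise with tumour fraction.

I wonder whether uneven depth could produce a difference by itself. With 9.8 million reads over roughly 3,000 bins, I get about 3,300 reads per bin, or counting noise near 1.7% before smoothing. Halving the depth raises that to about 2.5%, which could nudge a genome-wide z-score upward in an unusually shallow library. The nucleosome fit pools millions of distances, so lower depth should mainly cost a little precision. To create a group difference, depth would have to track histology substantially, and randomised batches make that unlikely.

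I also consider whether some cancers shed too little DNA. A single-copy change at 10% tumour fraction shifts coverage by about 5%, which is readily seen across many bins, whereas at 1% the shift is only 0.5%. That will hide some cancers, but it would erase the group difference only if nearly all were low shedders.

I expect both scores to be higher on average in the malignant group, with benign cases clustering near healthy controls. The scores should correlate positively but imperfectly. Separation should be clearest for advanced, high-grade serous disease, while early-stage and borderline tumours will overlap considerably with benign masses.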